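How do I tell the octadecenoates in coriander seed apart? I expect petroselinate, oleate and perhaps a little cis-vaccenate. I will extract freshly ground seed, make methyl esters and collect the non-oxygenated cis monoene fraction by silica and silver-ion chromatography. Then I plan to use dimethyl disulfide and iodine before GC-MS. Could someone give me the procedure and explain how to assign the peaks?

The detail that matters is that you are collecting non-oxygenated monoenes. None has a hydroxyl or acetate beside its double bond, so the standard interpretation applies.

With an allylic acetate, you would have to allow for another outcome. Some trans chains bearing one give largely two mono(methylthio) thioethers, which identify only a three-carbon stretch, and you then need a hydrogenated portion to find the oxygen. Your isolated bonds simply gain one methylthio group on each alkene carbon.

1. Dry up to about 1 mg of the fraction under nitrogen in a screw-cap vial. Prepare a methyl oleate standard and a reagent blank alongside it.
2. In a fume hood, add 0.1 mL dimethyl disulfide and 0.025 mL iodine in ether (60 mg/mL). Cap tightly and leave overnight at about 40 °C.
3. Shake with 5% sodium thiosulfate until the iodine colour disappears, and extract with hexane.
4. Dry the hexane layer over sodium sulfate, concentrate it and run GC-MS on a nonpolar column. The adducts elute well after the starting esters. If much starting ester remains, repeat with a longer reaction.
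5. Find the peaks with a molecular ion at m/z 390. Each should show two strong fragments, formed by cleavage between the sulfur-bearing carbons, whose masses add up to 390.

Petroselinate, with its bond at carbon 6, gives m/z 175 from the ester end and 215 from the methyl end. Oleate, at carbon 9, gives 217 and 173. Vaccenate, at carbon 11, gives 245 and 145. The ester fragments also lose methanol, giving supporting ions at 143, 185 and 213 respectively.

Positional isomers can elute close together, so plot these ions individually and confirm that the members of each pair rise and fall together. Then assign each double bond straight from its fragment pair.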